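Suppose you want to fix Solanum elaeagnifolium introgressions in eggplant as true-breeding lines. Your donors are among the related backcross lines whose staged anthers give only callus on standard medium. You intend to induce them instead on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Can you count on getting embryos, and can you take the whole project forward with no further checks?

For embryos, yes. In these lines, that complete recipe gives them in about a month, from roughly 40–75% of properly staged anthers, while standard medium takes two months to give callus. What has not been shown is that you finish with more doubled haploids. Nor is every regenerant true-breeding, so you still need flow cytometry, and markers showing that diploids have shed nearly all donor heterozygosity. Make the new medium your default, split your first buds between both media under identical conditions, and size the full run from the plants you recover.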